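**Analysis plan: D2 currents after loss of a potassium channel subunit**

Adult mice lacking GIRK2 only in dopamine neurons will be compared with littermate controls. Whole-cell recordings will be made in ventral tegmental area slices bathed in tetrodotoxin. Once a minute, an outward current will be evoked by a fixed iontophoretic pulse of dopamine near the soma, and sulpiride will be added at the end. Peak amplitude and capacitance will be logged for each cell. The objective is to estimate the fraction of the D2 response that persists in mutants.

The primary estimate will be the direct ratio of mutant to control responses.

Such a ratio can be inflated when currents are evoked by electrically stimulating the tissue, because norepinephrine axons then supply transmitter even if release from dopamine neurons has failed. Those designs call for α2 suppression with UK14,304 and reversal with idazoxan. Here the transmitter comes from a pipette and action potentials are blocked, so no axons are recruited and neither drug is required.

Three consecutive stable peaks will be averaged for each cell and divided by its capacitance. Sulpiride sensitivity will establish that the response is mediated by D2 receptors. Pipette distance and ejection settings will be matched across groups, and exclusions for recording quality will be made blind to genotype.

Cell values will be averaged for each animal. The percentage persisting will be 100 × mean mutant current density / mean control current density, with a 95% interval obtained by bootstrapping animals. It will be interpreted as remaining postsynaptic responsiveness to applied dopamine.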